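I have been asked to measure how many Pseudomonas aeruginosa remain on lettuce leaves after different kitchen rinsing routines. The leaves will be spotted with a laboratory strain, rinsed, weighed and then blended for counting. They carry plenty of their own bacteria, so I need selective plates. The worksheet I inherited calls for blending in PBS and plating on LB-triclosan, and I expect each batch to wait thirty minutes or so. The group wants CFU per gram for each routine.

My default would be to follow the worksheet, but it could credit rinsing with removing cells that are still there. Time in PBS can make this normally resistant species plate poorly on LB-triclosan without killing it. I cannot assume the error cancels between treatments, because it apparently changes with plating density, and rinsed leaves will give sparser plates. It also depends on the strain.

I will therefore order Vogel–Bonner minimal agar with no triclosan, which lets me keep the PBS. My fallback is to keep the original plates and do all blending and diluting in cool LB broth, quickly. Swapping in saline would be a guess, since the mechanism is unknown.

I have no validation for lettuce. I will first put three independent cultures through my actual timing and look for a selective-to-plain-LB count ratio near one. Unspotted leaves will show whether native bacteria grow through.

Then I will plate several dilutions, check for tenfold steps, and calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × leaf grams).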